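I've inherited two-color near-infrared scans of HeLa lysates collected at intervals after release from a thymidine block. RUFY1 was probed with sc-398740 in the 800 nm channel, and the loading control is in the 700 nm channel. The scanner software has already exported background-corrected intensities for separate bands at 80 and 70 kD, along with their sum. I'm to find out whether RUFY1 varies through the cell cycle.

I won't use the sum. Fluorescence detection doesn't change what sc-398740 binds, and its 70 kD HeLa band resists RUFY1 knockdown despite matching the short isoform. That non-specific signal could flatten a real oscillation.

I'll divide the 80 kD intensity alone by the loading signal, then by the time-zero ratio, making sure the software's background region avoids the lower band. My plot will say "long-isoform RUFY1," because I can't claim a total. The evidence behind this is slim, so I'll check our lot on knockdown lysate.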